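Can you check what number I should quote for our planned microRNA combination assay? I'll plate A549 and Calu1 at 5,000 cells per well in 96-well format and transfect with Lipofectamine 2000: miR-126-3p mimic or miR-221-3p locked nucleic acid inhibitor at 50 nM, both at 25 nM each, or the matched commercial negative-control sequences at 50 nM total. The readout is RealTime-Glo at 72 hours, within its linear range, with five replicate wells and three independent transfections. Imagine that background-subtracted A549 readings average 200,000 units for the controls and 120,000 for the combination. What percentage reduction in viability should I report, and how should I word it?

RealTime-Glo measures the ability of living cells to reduce a substrate, so its signal reflects both the number of viable cells and their metabolic activity. A lower reading could come from slower proliferation, cell death or less reducing activity per cell. That would matter if you claimed that a particular fraction of cells had been killed, but relative viability is the standard description of this readout, and you are working within its linear range. Lipofectamine and oligonucleotides can also depress the signal, but your controls receive the same transfection and the same 50 nM total, so that burden is already in the baseline.

The number to quote is 40%, since 120,000 divided by 200,000 leaves 60% of the control signal. Average the five wells within each transfection, normalise to that transfection's control, and report the mean and standard deviation of the three resulting values. Use the three transfections as your sample size, and run any statistical test on the paired treatment and control means.

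You could write: "In A549 cells, combined transfection with miR-126-3p mimic and miR-221-3p inhibitor (25 nM each) reduced viability by 40% relative to matched negative controls (50 nM total) at 72 hours, as measured by RealTime-Glo (mean of three independent transfections, five wells each)." Add the standard deviation once you have it, and calculate Calu1 separately against its own controls.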